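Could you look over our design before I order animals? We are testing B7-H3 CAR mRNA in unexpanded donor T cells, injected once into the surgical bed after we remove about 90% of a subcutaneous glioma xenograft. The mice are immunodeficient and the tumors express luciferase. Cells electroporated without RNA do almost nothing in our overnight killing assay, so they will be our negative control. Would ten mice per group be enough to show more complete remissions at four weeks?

Probably not, because your negative control may cure 80–100% of the mice. Unexpanded T cells placed on a small remnant can clear it within weeks despite poor killing in culture. Distinguishing 95% remission from 85% would take about 140 mice per group.

Make tumor burden over days 2–8 your primary outcome, before the CAR fades and controls begin regressing. Keep remission secondary. Image postoperatively, enroll against a residual-signal cutoff, and repeat every other day. Compare the change in log bioluminescence with same-donor mock and irrelevant-CAR cells. Include saline, although beating it alone does not establish CAR activity.

Consider five days of expansion, which can bring background remission down to about half and lessen graft-versus-host disease.

The evidence is thin, and this timing is unverified for a single unexpanded dose. Pilot each donor to learn how long the CAR lasts, when mock regression starts, and the standard deviation σ of the log change. Then lock the window and order 16(σ/Δ)² + 1 mice per group to detect a difference Δ.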